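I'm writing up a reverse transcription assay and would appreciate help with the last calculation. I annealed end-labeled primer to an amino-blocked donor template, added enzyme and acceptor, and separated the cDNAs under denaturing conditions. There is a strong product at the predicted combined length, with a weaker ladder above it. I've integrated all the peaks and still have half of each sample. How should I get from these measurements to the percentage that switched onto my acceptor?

cDNAs of the same length can have different origins. An enzyme can finish one donor and enter another, internally or at the blocked terminus, while loose primer can apparently begin copying straight from a template end. Some of your predicted product may therefore contain no acceptor. This is documented for a single group II intron enzyme, so you must measure its extent in yours.

Rerun your samples beside a reaction lacking acceptor and another with primer and acceptor but no donor. Look especially for signal at the combined length when acceptor is absent.

Then do the decisive step: recover and sequence the strong product and each ladder region, using amplification that needs no acceptor sequence. Let c be the proportion of a region's reads that begin with a correctly primed, entire donor copy. Let a be the proportion of all its reads where such a copy leads into acceptor, allowing a few extra junction bases.

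Calculate 100 × Σ(I × a) / [U + Σ(I × c)], where I is each region's peak area and U is the completed, unswitched area, including non-templated additions. The formula is unvalidated and sensitive to amplification bias. If you cannot sequence, publish the longer-product fraction as an upper bound.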